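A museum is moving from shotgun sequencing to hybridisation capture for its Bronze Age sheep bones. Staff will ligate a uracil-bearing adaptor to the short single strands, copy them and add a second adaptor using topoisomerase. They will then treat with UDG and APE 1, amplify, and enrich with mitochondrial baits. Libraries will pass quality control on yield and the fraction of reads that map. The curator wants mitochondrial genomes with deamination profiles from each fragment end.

**1. What could be missing from a library that passes these checks?**

It could lack the 3′ C-to-T rise. UDG acts on deaminated sheep DNA as well as adaptor dimers, and at that moment only the original strand has been joined to the second adaptor. The copy still needs fill-in. Yield, mapping and 5′ damage may all appear ordinary, and capture can enrich only what survived preparation.

**2. How should the staff build the libraries?**

They should substitute an abasic dSpacer for the adaptor's uracil and use neither UDG nor APE 1. The adaptor should be short, 5′-phosphorylated and HPLC-purified. Both copying and amplification need uracil-tolerant polymerases, with a five-minute fill-in at 72°C before PCR denaturation. This retains damage while curbing dimers.

**3. What should they establish before spending baits?**

Shallow sequencing should show elevated C-to-T at each end. A blank and serial input dilutions should define where dimers return, since dSpacer controls them less well with very little DNA. Because the damage evidence is slim, splitting an extract between both preparations is worthwhile.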